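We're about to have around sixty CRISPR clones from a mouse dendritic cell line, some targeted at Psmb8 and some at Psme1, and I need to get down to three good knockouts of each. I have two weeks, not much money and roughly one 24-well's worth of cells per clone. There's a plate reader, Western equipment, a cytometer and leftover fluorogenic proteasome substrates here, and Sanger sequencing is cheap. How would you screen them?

I'd sequence all sixty, then blot only the best six or so per gene. Sequencing needs very few cells, and the Western catches frameshifted clones that still make protein.

1. Order primers now for a 400 to 700 bp product, with the cut site at least 150 bp from the sequencing primer. Test them on parental DNA, and check that you have working antibodies for both proteins.

2. On day 1, take about a fifth of each well for a crude proteinase K lysate and keep the rest growing. Heat-inactivate at 95 °C for 10 minutes, use 1 µL per PCR, and freeze backups as the wells refill.

3. By day 5, compare the Sanger traces with a parental trace using ICE or TIDE. Keep clones with only frameshift alleles, allowing that the line may carry more than two copies. An apparently homozygous indel can hide a large deletion on another allele.

4. Expand the shortlist, and around day 8 treat a well of each with 100 U/mL mouse interferon gamma for 24 to 48 hours, so that residual expression shows up.

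5. Blot 15 to 20 µg on a 12% gel, looking for loss of mature β5i near 23 kDa or PA28α near 28 kDa, with no truncated product. Include parental lysate at full and one-tenth loading to show how little you could detect.

6. Choose three per gene with normal growth and different indels, ideally from different guides, and keep a couple of unedited clones as controls.

If your leftovers include Ac-ANW-AMC, it gives a cheap functional check on Psmb8. Use 5 to 10 µg of lysate and 50 µM substrate, with an inhibitor blank. I wouldn't sort either set by LLVY, because constitutive β5 replaces β5i and also cleaves it, and losing PA28 can leave the signal nearly unchanged. This varies with the cells and preparation, so compare blot-confirmed knockouts with parental cells before using LLVY as a readout later. I'd skip cytometry because surface MHC I varies too much between clones.

If the PCR fails or the traces are unreadable, go straight to Westerns and sequence only the protein-negative clones.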